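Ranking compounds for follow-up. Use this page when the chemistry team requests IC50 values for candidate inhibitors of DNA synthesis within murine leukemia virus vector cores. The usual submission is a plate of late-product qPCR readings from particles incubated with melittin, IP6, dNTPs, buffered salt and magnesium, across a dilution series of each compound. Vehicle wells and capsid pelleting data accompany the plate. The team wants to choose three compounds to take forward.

1. Read the reaction recipe before fitting curves. If it lacks millimolar ribonucleotides, even vehicle wells may make almost no long DNA, and percent inhibition will largely reflect noise.
2. Establish a working baseline with 6.7 mM neutralized ATP or CTP, 40 µM IP6 and 3.3 mM MgCl₂, keeping the other components. Compare it with the unsupplemented mix, because evidence for this requirement is limited to one MLV buffer system.
3. Accept the baseline on late DNA yield alone. Good capsid recovery is no assurance, as GTP, UTP and high IP6 each stabilize cores without supporting full synthesis.
4. Verify that vehicle wells lie well above wells lacking dNTPs and wells given AZT triphosphate. This shows that there is real synthesis to inhibit.
5. Repeat the dilution series in the working mix for 10 hours at 37 °C. Rescaling the old plate cannot recover DNA that was never made.
6. Using copy numbers, calculate percent activity as 100 × (compound − background) / (vehicle − background), taking the no-dNTP wells as background. Fit activity against log concentration, and only then rank the IC50 values.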